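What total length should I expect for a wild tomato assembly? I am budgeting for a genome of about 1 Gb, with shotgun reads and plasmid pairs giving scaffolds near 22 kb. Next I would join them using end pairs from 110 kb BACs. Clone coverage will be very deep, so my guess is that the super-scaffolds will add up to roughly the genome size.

BAC end pairs come from reading both tips of a long cloned fragment. Each tells you the approximate distance and relative orientation of two reads, with nothing about what lies between them. Yours will connect scaffolds roughly five places apart, and more clones mostly add more jumps of that length.

In rice assembled with RePS, such proportions can give nearly twice the correct span despite dense ends. The likely explanation is that bypassed scaffolds form interleaved chains that count each other as gaps, although the handling of long gaps may also matter. With tomato and your scaffolder, treat an overlong assembly as a risk to test.

Run BAC-only linking and compare its total span, including gaps, with an independent size estimate such as flow cytometry. If the span is normal, most sequence is placed and local order is consistent, you probably need nothing more. Otherwise, do the following.

1. Get an assembly of a close, collinear relative. A fragmented draft can do. This works between indica and japonica rice at about 6x, so with your more repetitive genome, first confirm that unique anchors are plentiful and run in matching order.
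2. Align your plasmid scaffolds to it and join those that unique anchors place consecutively. Demand at least two pieces of evidence per join.
3. Adopt order, orientation and approximate gaps, but never bases. Those gaps reflect the other plant, so omit them when estimating genome size.
4. Add the BAC pairs to the lengthened scaffolds, then anchor to the genetic map.
5. Recheck span and marker order. Flag the borrowed joins, since markers do not verify them and they can hide true rearrangements.

If the span is inflated and no relative qualifies, 40 kb fosmid pairs are the first thing to try. Schedule the BAC-only check first, and bridge if it fails.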